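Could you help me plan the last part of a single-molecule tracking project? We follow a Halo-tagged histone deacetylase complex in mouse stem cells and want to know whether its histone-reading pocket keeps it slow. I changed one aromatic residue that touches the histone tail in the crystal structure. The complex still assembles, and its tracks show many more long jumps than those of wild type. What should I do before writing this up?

First purify both complexes and compare their known endogenous partners, especially DNA-bound recruiting factors, per recovered complex across replicates. Your substitution could preserve assembly while breaking one of those contacts. That would also lengthen jumps, and collecting more tracks would not distinguish the causes. Next, confirm that your own construct has lost histone-tail binding and the function that depends on it. Track a mutant that loses these but keeps its partners, ideally alongside a second. If such a mutant moves normally, the pocket is probably not the main brake, and your original likely has another defect.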